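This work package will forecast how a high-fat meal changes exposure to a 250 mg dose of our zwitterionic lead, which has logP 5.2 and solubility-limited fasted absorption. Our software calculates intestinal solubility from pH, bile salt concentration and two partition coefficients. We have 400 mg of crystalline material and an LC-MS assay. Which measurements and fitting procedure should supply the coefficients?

The software represents a mixture by the amount of just one component. Whenever that is done, the influence of the other components gets buried in the fitted constants, which then hold only for similar mixtures.

Here, micelles with and without fatty acid look identical to the equation. Yet oleic acid can lower a lipophilic zwitterion's fasted solubility about twofold, and change fed solubility in either direction as pH varies. Fitting only standard FaSSIF and FeSSIF risks overstating fasted exposure and shrinking the meal's effect, while pooling recipes would average away real differences. How widely this applies among zwitterions is unknown.

The proposal should specify both standard media, plus matched versions with oleic acid and cholesterol at 0.53 and 0.027 mg/mL fasted, and 6.5 and 0.72 mg/mL fed. Testing fasted media at pH 6.5 and fed at pH 5, 6.5 and 7 makes eight conditions. Derive one coefficient set from the standard pair and another from the supplemented pair, beginning with fasted pH 6.5 and fed pH 5. Inspect the fasted residuals and present both forecasts.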